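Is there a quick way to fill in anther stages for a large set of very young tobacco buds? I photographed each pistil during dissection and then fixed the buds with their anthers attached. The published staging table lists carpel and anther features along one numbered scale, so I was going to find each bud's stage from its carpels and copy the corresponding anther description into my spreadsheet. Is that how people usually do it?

You would label some anthers as lacking a tapetum when they already have one. Carpels stay unfused across more than one anther stage, with the inner tapetum arriving roughly two days ahead of fusion in short days.

Section the buds and make separate columns for fusion, inner tapetum and outer tapetum. Sort the rows by pistil length, measured in sections below 3 mm, and keep those that contradict the table. Timing is poorly established across cultivars and lighting, so trust a shortcut only if it separates anther states in your own material.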